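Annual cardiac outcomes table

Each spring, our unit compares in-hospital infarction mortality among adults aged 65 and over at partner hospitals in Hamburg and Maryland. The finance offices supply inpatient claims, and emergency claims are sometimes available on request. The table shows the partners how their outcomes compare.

1. Ask how each partner bills deaths shortly after arrival. Those billed as outpatient visits vanish from inpatient claims, making partners who record them look worse.
2. Wherever they are missing, add emergency deaths without admission that list infarction first to both deaths and cases. These patients belong in both counts.
3. If emergency claims are unavailable, remove every stay with identical admission and discharge dates, fatal or not, from both counts in both countries. This drops the unevenly recorded day.
4. Report conventional and corrected ratios together, so readers see billing's influence.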